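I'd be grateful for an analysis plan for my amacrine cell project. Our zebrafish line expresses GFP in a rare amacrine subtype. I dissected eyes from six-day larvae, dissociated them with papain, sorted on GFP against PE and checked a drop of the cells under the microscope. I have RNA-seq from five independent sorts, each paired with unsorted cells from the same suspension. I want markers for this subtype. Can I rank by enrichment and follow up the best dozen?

Yes, you can. The top of such a ranking becomes misleading when rare cells are sorted from whole larvae, because digestive cells can enter the gate and their very abundant enzyme transcripts can outrank real markers. You started from dissected eyes, so the pancreas and gut never entered your suspension. There is no reason here to add controls for visceral fluorescence or to pass over your leading genes.

1. Check library quality and plot the samples by overall similarity. Sorted and unsorted libraries should separate, and any exception deserves a look for a swapped label or poor RNA.
2. Remove genes with too few counts to assess, but keep those detected consistently in the sorted samples alone. A marker of a rare subtype may be barely visible in the whole eye.
3. Test sorted against unsorted expression with a count-based package such as DESeq2 or edgeR. Include the preparation as a factor, since each pair shares a suspension.
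4. Keep genes that pass your false discovery threshold, for example 0.05, and order them by shrunken fold change. Make sure that no leader depends on a single sort.
5. Flag familiar heat-shock and immediate-early genes. Both fractions went through papain, which should cancel much of the handling response, although sorting can add some. Check a promising gene before dropping it just because it looks stress-related.
6. Confirm that the GFP transcript and any established markers of the subtype are enriched, and that photoreceptor genes are depleted. This is the routine check that the sort worked.
7. Take the best dozen and perform in situ hybridization on six-day retinas, together with antibody staining for GFP. Keep the genes whose signal coincides with the labelled cells. Some probes will probably be faint or will also label other retinal neurons, so hold the next few genes in reserve.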